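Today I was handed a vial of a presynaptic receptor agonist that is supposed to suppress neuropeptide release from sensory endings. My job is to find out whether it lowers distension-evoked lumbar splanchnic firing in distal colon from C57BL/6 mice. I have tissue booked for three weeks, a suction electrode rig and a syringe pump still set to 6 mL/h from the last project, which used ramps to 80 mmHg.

My first question is whether the firing I evoke will depend on peptide release at all. With the present settings, a ramp ends in about 100 seconds, and even blocking NK1 receptors makes no measurable difference to that response. I could spend three weeks collecting a false negative. I need slow filling to high pressure, where substance P accounts for approximately a third of the total.

I will turn the pump down to 1 mL/h and time some pilot colons to 120 mmHg. If they take far less than 10 minutes, I will slow it further, then leave it alone. Atropine and nifedipine go into the buffer at 10 µM each to keep the muscle quiet.

I also need a baseline that should not release much peptide beforehand. Two ramps to 40 mmHg will do, provided they agree. After those I will pretreat and run one ramp to 120 mmHg without washing out. Each colon gets only one treatment, which will be vehicle, the agonist or 10 µM aprepitant. The aprepitant group is essential, since without a reduction there I cannot interpret a flat result from the agonist.

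My readout at every pressure will be 100 × (firing − resting firing) / (peak increase on reference ramp two). Controls should reach about two and a half times the reference. I will compare curves and areas, and inspect pressure against volume for any compliance change.

The agonist might simply dampen excitability, so I will test fast ramps in other colons. If those shrink too, I cannot credit release alone. For further support, I can apply a TRPA1 agonist before a fast ramp and see whether my drug prevents the modest NK1-dependent boost.

My report must say that this protocol has little evidence behind it, uses unphysiological pressure, and cannot separate the effects of duration and pressure. Release itself remains an inference unless I assay the bath.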